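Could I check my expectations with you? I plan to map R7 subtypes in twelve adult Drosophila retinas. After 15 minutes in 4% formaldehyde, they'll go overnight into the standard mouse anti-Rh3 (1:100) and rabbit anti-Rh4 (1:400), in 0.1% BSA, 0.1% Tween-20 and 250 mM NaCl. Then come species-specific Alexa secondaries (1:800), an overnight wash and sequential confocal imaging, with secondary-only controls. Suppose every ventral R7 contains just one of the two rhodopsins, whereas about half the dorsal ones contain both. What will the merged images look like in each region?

Rh3 and Rh4 accumulate in the R7 rhabdomere, so an optical cross-section through the distal retina should show one small labelled spot per ommatidium. Taking Rh3 as green and Rh4 as magenta, a cell containing one protein shows that colour alone, whereas a cell containing both appears white or a pale blend.

The main way this could mislead is cross-reaction. The two rhodopsins are related, and secondary-only controls cannot reveal a primary antibody binding the wrong one. To change the picture, however, that binding would have to approach the strength of genuine co-expression. This is unlikely for standard antibodies that routinely distinguish the subtypes, especially with salt, detergent and a long wash suppressing weak binding. The ventral retina also provides an internal check: cross-reaction would add the second colour to essentially every cell of the affected subtype, ventral as well as dorsal. It would not produce a pattern confined to one region.

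Optical mixing is a smaller concern. Sequential acquisition and species-specific secondaries leave little crossover between channels, and R7 rhabdomeres in neighbouring ommatidia are easily resolved. The R8 rhabdomere beneath each one normally contains Rh5 or Rh6, so it should add no signal.

The ventral merge should therefore be a random mosaic of pure green and pure magenta spots, typically about 30% Rh3 and 70% Rh4, with essentially no overlap. Dorsally, about half the spots should carry both signals in the same rhabdomere, scattered among single-colour spots. Those single-colour cells should be largely Rh3-only, because dorsal co-expression arises when Rh4 cells also switch on Rh3. The double-positive spots may range from white to pinkish as the protein ratio varies, so the separate channels will show the weaker examples most clearly.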